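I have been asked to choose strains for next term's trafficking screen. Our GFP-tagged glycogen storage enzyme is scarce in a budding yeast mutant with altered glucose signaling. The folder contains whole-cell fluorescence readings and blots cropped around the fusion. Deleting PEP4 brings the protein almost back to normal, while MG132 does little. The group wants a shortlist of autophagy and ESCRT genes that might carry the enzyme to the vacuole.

Before choosing routes, I need evidence that the enzyme makes the trip. Removing Pep4 could alter amino acid pools and TORC1 signaling, switching off a degradation signal elsewhere. That explanation is untested, but even complete rescue can be indirect, and then my screen would chase a nonexistent delivery step.

I will first image wild type, mutant, pep4Δ and the double mutant with CMAC, measuring vacuole and cytoplasm separately. Real cargo should collect in the protease-deficient vacuole.

Next I need uncropped blots. GFP survives vacuolar digestion, so delivery should leave luminal fluorescence and a band near 27 kDa in the mutant that still has Pep4. Free GFP / (free GFP + full-length fusion) should exceed the wild-type value and drop without Pep4. A tagged, endocytosed permease will be my positive control.

I will also compare mobility with and without phosphatase treatment. Reduced phosphorylation after PEP4 deletion would point upstream.

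Vacuolar accumulation plus Pep4-dependent GFP release would justify ordering the strains. If the recovered enzyme is cytoplasmic, I will report the site as unresolved and recommend postponing the screen.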